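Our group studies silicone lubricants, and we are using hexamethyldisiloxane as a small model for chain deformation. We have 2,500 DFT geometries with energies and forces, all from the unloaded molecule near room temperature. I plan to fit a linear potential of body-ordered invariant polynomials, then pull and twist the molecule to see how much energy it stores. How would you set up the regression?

Start with four extra calculations: isolated silicon, carbon and oxygen as triplets, and hydrogen as a doublet, all at your training level of theory. Make these your fixed one-body energies. The polynomials should then fit the forces and whatever energy remains after every atom's contribution is removed. That remainder will be several negative eV per atom. Leave it that way, and switch off the regression intercept.

Removing the dataset mean is tempting because test errors improve a little. However, your interaction terms disappear at large separation, so you would be placing disconnected atoms level with the intact siloxane. Under unfamiliar strain, even pure twisting, such a model may release energy where it should store it.

Protect compressed geometries with a many-body inner cutoff and a low-degree repulsive pair basis. Set the regularization using validation errors and DFT pulling and twisting curves together.

The supporting evidence is slim and may not carry over to siloxanes, so reserve additional curves for checking and recompute some simulation frames. Do not quote rupture energies without training on fragments.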